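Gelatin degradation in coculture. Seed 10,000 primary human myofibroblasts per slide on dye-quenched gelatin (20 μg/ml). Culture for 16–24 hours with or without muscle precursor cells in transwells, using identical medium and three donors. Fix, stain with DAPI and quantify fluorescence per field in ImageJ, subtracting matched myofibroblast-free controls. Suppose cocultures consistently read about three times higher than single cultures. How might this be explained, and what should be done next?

Dye-quenched gelatin fluoresces when proteolysis separates its closely packed dyes. With purified enzyme in solution, all the product stays in view. On a fixed slide, the method instead relies on enough product remaining near or inside the cells. Adherent, matrix-remodelling myofibroblasts suit this use, and both groups undergo the same washes, although the reading reflects retained product rather than total digestion. Primary cells can also autofluoresce, which cell-free controls do not remove, but a similar contribution in both groups would shrink the ratio rather than create it.

Fluorescence per field also depends on cell number. Precursor cells could improve myofibroblast attachment or proliferation, but explaining the whole effect would require about three times as many cells within 16 to 24 hours. That is unlikely from equal seeding of slowly dividing primary cells, and the DAPI images allow a direct check.

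Proteases from the precursors could cross the transwell and digest the gelatin themselves. The matched myofibroblast-free controls remove that contribution, provided that the coculture blank contains the precursor insert, as matching implies. They would not remove cooperation, such as precursor-derived pro-MMP-2 being activated on myofibroblast surfaces, but that would be a real coculture effect.

The likeliest explanation is therefore that diffusible signals from muscle precursor cells increase myofibroblast-associated gelatin degradation, through greater protease production, greater activation or reduced inhibition. The next step is to express the existing signal per nucleus and test whether precursor-conditioned medium reproduces it. A broad metalloproteinase inhibitor such as GM6001 would test the enzyme class, while gelatin zymography of single and combined cultures would reveal latent and active MMP-2 and MMP-9. Measuring MMP-14 and TIMPs, followed by knockdown in each cell type separately, would then identify which cell supplies the responsible activity.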